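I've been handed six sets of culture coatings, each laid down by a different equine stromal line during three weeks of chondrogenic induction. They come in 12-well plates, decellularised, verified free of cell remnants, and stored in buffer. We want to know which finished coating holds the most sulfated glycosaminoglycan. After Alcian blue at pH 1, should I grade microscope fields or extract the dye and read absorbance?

Extraction lumps together whatever bound the dye, and a lumped figure overstates my target if something else is in it. On intact monolayers that would matter. Lines with little ability to make cartilage can look as blue as good ones because the cells stain inside, so I'd have to locate the colour and credit only the matrix.

But intracellular staining needs cells, and these plates will contain neither cells nor their remains when the dye goes on. What's left is the deposited material I've been asked about. Grading fields would only sample it more coarsely.

I'll extract. Replicate wells will get identical staining, washes and extraction volumes, and I'll compare their absorbances after subtracting a stained, uncoated well.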